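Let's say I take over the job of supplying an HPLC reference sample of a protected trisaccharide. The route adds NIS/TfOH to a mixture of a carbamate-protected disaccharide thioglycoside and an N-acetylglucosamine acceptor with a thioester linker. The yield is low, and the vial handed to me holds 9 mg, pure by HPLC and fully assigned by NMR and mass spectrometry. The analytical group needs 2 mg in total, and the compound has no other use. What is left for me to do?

I should dispense the reference sample from the vial and leave the synthesis as it is.

A low yield is no surprise with these partners. Adding promoter to a mixture of this kind of donor and this thioester-bearing acceptor gives little product. If I needed a supply for further synthesis, I would activate the donor by itself with p-toluenesulfenyl chloride and AgOTf and add the acceptor afterward, which gives about 70%.

What settles this job, though, is that I have 9 mg and the whole requirement is 2 mg. A reference sample has to be the right compound, pure, and available in sufficient quantity. Mine meets all three conditions. The poor conversion cost starting material, but it takes nothing away from the purified, characterized product. Another coupling or a promoter test would only consume time and sugars.

I will weigh 2 mg into a labeled vial, attach the spectra and chromatogram, and send it to the analytical group. The remainder goes into the freezer as a reserve.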